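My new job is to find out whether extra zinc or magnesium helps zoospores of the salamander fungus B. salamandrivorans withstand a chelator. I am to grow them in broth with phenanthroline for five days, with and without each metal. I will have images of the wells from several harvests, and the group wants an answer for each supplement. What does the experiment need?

I need to separate growing in the chelator from growing after it. At 20 µM, neither metal gives detectable rescue over five days, but both partly restore growth once the cultures are in plain medium. Stopping at day 5 could give me two false negatives. The effect is known from one strain, so I'll have to see whether ours shares it.

Dose matters as well. I'll run 4, 20 and 100 µM, expecting unaided recovery at the bottom and none by day 9 at the top. I'll add 100 µM ZnCl₂ or 20 mM MgCl₂ at the outset and include solvent-only and metal-only controls.

After the day 5 images, every well gets an identical change to plain medium and a check that spores remain. On day 9 I'll image again, confirm that new area is sporangia, and compare combined with chelator-only wells, allowing for harvest.

A gap might reflect better survival or just faster regrowth, and I won't claim either. I'll hold my answer until day 9 and report improved recovery for whichever metal pulls ahead then.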